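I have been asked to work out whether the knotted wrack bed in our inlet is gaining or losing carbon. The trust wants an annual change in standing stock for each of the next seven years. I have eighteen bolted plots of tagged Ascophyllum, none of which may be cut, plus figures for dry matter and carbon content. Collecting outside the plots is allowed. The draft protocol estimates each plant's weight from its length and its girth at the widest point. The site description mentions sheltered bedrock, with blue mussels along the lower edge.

Annual carbon change is a small difference between two large biomass estimates, so any error that varies by year goes straight into my answer. That makes those mussels important. If their young settle in the canopy, they will thicken the bundle I put my tape around. With length times maximum circumference squared, 10% more girth becomes 21% more mass. I would report carbon gained when they arrived and lost when they died. Nor can I pick them out, because separating shoots bound by byssus threads breaks off the stock I am following.

I will measure at the base from the first year.

1. I will treat everything on one holdfast as an individual and record length, L, to the longest tip.
2. Above 10 cm in length, I will take circumference, c, around all shoots 2–3 cm above the holdfast, at constant tape height and tension. I will note fouling and leave tangles alone.
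3. Plants of 2–10 cm need only length, and smaller ones only a count.
4. Outside the plots, I will measure about 200 plants identically, then harvest, clean and weigh them for mass, B.
5. I will fit ln(B) = a + b ln(L × c), compare it with L × c² and length alone, and test slopes before pooling sites. Small plants get their own fit on ln(L).
6. I will back-transform, multiply by exp(s²/2), where s² is the residual variance, then sum and divide by plot area. The dry matter and carbon fractions come last.

Maximum girth would calibrate better, with perhaps half the scatter on the log scale, but calibration cannot reveal either mussel problem. I will rely on plot totals, checked by repeat readings and nearby harvested quadrats. The inflation and breakage rest on limited field experience, so I will also tape some fouled plants outside the plots before and after cleaning.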